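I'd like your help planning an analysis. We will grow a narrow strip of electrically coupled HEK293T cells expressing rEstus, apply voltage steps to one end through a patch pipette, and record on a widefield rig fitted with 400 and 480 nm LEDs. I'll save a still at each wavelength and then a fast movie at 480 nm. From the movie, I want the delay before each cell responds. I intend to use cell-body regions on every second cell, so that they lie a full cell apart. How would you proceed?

A hasty verdict would reject your cell-body regions, and you would throw away useful light by trimming them to thin rims. That precaution belongs to absolute voltage measurements. HEK293T cells expressing rEstus have internal spots that stand out under 400 nm excitation, and including them lowers F480/F400, so a membrane-based calibration reports too much depolarization.

Your delays come entirely from the 480 nm movie. Nothing in the 400 nm still enters the calculation, and regions a full cell apart do not sample the same membrane. The ordinary analysis therefore suits this experiment.

1. Record the voltage command and the camera's frame times on one clock. Include a baseline before every step, and let the cells recover between steps.
2. Draw the cell-body regions as you intended, and note the distance of each from the patched cell.
3. Extract the mean intensity of every region in every frame. Subtract the mean of a nearby cell-free area from it.
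4. Correct any slow bleaching using the periods between steps. Express each trace as ΔF/F0 = (F − F0)/F0, where F0 is its mean just before the step. A depolarization will appear as a fall in fluorescence.
5. Align repeats of the same step to the command onset, and average them for each cell.
6. For each responding cell, find when the trace reaches half of its own full response, interpolating between frames. Using each cell's own amplitude lets you compare large responses near the pipette with smaller ones farther away.
7. Subtract the half-response time of the patched cell from that of each other cell to obtain its delay.

Plot those delays against distance along the strip, and report them with the frame interval, using the cell-body regions throughout.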